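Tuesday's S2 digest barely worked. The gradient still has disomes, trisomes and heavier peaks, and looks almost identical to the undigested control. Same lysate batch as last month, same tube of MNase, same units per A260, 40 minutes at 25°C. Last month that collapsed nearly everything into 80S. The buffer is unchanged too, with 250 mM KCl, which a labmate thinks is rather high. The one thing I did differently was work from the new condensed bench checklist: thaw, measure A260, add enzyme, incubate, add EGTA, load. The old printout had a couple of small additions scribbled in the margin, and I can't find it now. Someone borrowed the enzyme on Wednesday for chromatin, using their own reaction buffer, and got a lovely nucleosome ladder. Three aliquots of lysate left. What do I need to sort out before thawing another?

You most likely left out the calcium. MNase absolutely requires it, and your checklist has EGTA to stop the reaction but no CaCl2 to start it. That was probably one of the margin notes. Wednesday's ladder fits, because chromatin digestion buffers supply calcium, and it shows the enzyme is active. The 250 mM KCl worked last month, so leave it alone.

Before thawing, sort out these things:

- Check that the lysis buffer recipe has no calcium, and look in last month's notebook for the amount you added. Failing that, use 5 mM final CaCl2, which is 1 µl of 0.5 M per 100 µl, added with the enzyme. Any EGTA or EDTA in the buffer needs extra calcium to cover it.
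- Make sure the EGTA goes in only after the incubation and exceeds the calcium. About 10 mM final, from a pH 8 stock, will do.
- Ask whoever else used the printout about the other scribble. It could have been an RNase inhibitor such as SUPERase-In, or fresh DTT or cycloheximide, but omitting those wouldn't prevent digestion.

You can test this without lysate. Put about 1 µg of spare RNA in your lysis buffer in three tubes, one without enzyme, one with MNase, and one with MNase plus calcium. Incubate for 40 minutes at 25°C, add EGTA and run a gel. If only the calcium tube is digested, you have your answer. If both enzyme tubes are digested, recheck Tuesday's A260 and enzyme dilution. If neither is, remake the buffer and calcium stock.

Then thaw one aliquot and digest with calcium at last month's dose, keeping a little undigested for comparison. Should polysomes persist, split the next aliquot between two and four times the dose, leaving the third in reserve. Add the calcium step, with its volume, to the master checklist so nobody else loses a sample.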